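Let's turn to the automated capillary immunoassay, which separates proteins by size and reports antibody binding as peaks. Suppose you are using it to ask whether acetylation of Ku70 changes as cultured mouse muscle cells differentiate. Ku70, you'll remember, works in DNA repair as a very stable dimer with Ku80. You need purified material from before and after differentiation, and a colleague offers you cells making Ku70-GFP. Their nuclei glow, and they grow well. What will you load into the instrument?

I would load untagged Ku70, brought down by a tag on Ku80. That is the decision to remember. A tag on the end of your target can suppress its acetylation inside the cell, and the instrument will then give you a beautifully reproducible underestimate. Glowing nuclei tell you nothing about that. With the yeast septin Shs1, C-terminal GFP costs much of the signal, and apparently so does a tiny epitope.

So capture Ku80-GFP, wash gently enough to preserve the dimer, and check that Ku70 comes along in good yield. Verify its identity by mass spectrometry, and make sure its peak separates from the bait. Split the eluate among capillaries, using a Ku70 antibody in one and, ideally, two different acetyl-lysine antibodies in the others. Divide the acetyl peak area at Ku70 by the total Ku70 peak area, and compare your two stages.

Now, the precedent is a single protein, judged from unquantified blots. Your colleague's fusion may be fine. Find out by comparing its ratio with untagged Ku70's before you rely on it.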